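Yeast biologists would ordinarily take a fluorescent actin marker to be a passive label. In one fission yeast mutant, however, Lifeact-GFP partly repairs the abnormal cell shape, probably by altering actin turnover. A supplement tested in labelled cells then has less left to repair, and its benefit may be missed.

A label can also exaggerate. Antibody that marks von Willebrand factor leaving endothelial cells holds this cargo at the surface. Together with actin disruption, it makes secretory granules fuse into one another much more often, probably by stalling membrane recovery, and the actin drug wrongly gets all the credit.

In each case the controls have themselves been treated, and the direction of error has to be learned for that system.

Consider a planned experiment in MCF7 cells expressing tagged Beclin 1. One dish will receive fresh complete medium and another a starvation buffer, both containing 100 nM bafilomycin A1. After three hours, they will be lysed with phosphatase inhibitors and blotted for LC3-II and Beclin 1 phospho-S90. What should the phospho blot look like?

Bafilomycin stands where the labels stood, and starvation is the treatment on trial. The outcome resembles the yeast case, because the control has already moved in the direction of the treatment. Expect a band in both lanes. A reader might conclude that starvation does little, or that the complete medium was depleted.

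The fed band arises because bafilomycin, at this ordinary dose and duration, itself induces S90 phosphorylation. Its prevention by N-acetylcysteine implicates reactive oxygen species, though on limited evidence. The two bands need not be equal, and the drug and starvation effects need not add, so subtraction cannot repair the comparison. Include a fed and a starved dish without bafilomycin. Express phospho-S90 relative to total Beclin 1, and take the starvation response from the ratio of these two drug-free values.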